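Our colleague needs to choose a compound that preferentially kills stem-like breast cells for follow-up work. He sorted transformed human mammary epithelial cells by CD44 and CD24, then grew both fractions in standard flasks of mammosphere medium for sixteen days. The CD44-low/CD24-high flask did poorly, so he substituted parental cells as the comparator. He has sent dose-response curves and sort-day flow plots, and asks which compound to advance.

These curves cannot establish selectivity. Attached in mammosphere medium, stem-like cells can yield epithelial CD24-high offspring within two weeks, and sorted non-stem cells die. He probably compared two mixtures.

He should sort again and expand both fractions attached in DMEM:F12 containing 10% serum, EGF, insulin and hydrocortisone, where their identities can persist for about a month. Since not every laboratory finds this, he must verify CD44/CD24 against parental cells weekly and on dosing day. He can then rank compounds by their relative potency against the two verified fractions.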